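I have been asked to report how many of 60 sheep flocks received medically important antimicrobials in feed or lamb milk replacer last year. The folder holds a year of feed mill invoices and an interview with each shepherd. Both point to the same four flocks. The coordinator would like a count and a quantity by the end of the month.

Before I write down four, I should think about how a drug reaches a trough. A veterinarian can sell premix directly during an outbreak, leaving no mill invoice. I am tempted to trust the interviews to catch that, but a shepherd may forget a short course or never think of it as medicated feed. Both sources would then miss the same flocks.

I will request prescriptions and sales records from every practice serving all 60 flocks, including handwritten prescriptions and older ones still valid. I will match each prescription to a mill delivery, a clinic sale or no purchase, then match deliveries back. I will also ask shepherds specifically about outbreak treatments added to feed or milk.

Any purchase or reported use puts a flock in the count, while unfilled prescriptions get their own list. Grams of drug are kilograms of feed × mg/kg ÷ 1000.

In dairy herds roughly half the users can be missed, but that evidence is thin, so I cannot simply double my count. Until the clinic records arrive, my answer is "at least four."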